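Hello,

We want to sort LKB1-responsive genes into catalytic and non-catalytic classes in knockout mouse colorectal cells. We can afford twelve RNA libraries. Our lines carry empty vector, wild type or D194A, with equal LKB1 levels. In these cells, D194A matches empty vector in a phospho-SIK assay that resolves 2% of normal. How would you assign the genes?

Hello,

Your classification rests on a point mutant representing no activity. That goes wrong when some catalysis survives and the output needs very little. It probably explains why K78I, with a reported 10% activity, restores near-normal transcription and anti-PD-1 sensitivity despite looking null for tumour growth. Reading that rescue as scaffolding would be a mistake.

You, however, have the inactive allele, verified sensitively in the cells you'll use, so the standard interpretation holds.

Sequence four replicates of each line. For genes that wild type clearly changes, use log expression to calculate (D194A − empty vector)/(wild type − empty vector). Values near one support kinase independence, and values near zero point to a catalytic requirement. Expect mostly the latter, since D194A resembles the knockout transcriptionally.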